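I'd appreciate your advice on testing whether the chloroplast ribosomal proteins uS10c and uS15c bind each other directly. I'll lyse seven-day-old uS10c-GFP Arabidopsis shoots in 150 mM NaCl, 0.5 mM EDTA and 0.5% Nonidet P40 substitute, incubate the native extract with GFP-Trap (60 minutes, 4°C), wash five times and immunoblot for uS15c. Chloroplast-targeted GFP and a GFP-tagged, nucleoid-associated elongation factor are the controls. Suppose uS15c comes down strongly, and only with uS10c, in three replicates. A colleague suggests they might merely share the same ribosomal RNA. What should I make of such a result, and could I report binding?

You could report that the proteins associate in a complex, but not that they bind directly. Your colleague is right.

Both belong to the 30S subunit and assemble on the same 16S rRNA, uS10c in the head and uS15c in the platform. Your mild lysis should leave much of that particle together, even with 0.5 mM EDTA, so strong, reproducible recovery is expected without any contact between them. Neither control is a 30S component, so neither tests this.

Repeat the pull-down after thorough RNase treatment, confirming rRNA loss. Losing uS15c would indicate RNA dependence, although persistence could reflect protected RNA or bridging proteins. Claiming direct binding requires testing purified, RNA-free proteins.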